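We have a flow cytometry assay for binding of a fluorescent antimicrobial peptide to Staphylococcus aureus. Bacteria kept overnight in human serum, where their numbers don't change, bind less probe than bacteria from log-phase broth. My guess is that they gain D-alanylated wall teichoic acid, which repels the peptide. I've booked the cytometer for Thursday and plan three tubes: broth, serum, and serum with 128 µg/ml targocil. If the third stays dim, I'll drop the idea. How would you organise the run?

A dim third tube would be no reason to drop it. Even that much targocil, an export inhibitor, can leave D-alanylated teichoic acid elevated in serum, so the proposed repellent could still be there. Build the run around treatments you have shown to work.

1. Add two overnight arms aimed at the initial enzyme, TarO: one with 64 µg/ml tarocin A1 and one with 128 µg/ml tunicamycin. Expect these to stop the build-up. Use one serum lot and check by plating that neither kills.
2. Divide each sample between cytometry and teichoic acid extraction, matching cell numbers.
3. Measure the extracts by alcian blue-stained native PAGE and an enzymatic D-alanine assay.
4. Compute (inhibitor − broth)/(serum − broth) for both. Interpret fluorescence only where both are close to zero, and otherwise revise the treatment.
5. Stain all samples in the same medium, and measure peptidoglycan in parallel, since it increases too.

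Look for restored binding with both TarO drugs, as tunicamycin alone could act through peptidoglycan. These doses have had little testing across strains, which makes your own extracts essential.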